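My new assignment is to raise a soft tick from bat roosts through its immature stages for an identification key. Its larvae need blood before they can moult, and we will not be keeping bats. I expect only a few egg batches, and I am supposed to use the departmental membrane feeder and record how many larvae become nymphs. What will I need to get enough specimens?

What stands out is that these larvae must feed, so every nymph depends on that first meal. People rearing Ornithodoros tholozani find its larvae do poorly on membranes. Yet larvae from one population engorge and moult after overnight immersion, with average losses under one in ten. That shows immersion is usable there, without proving it superior, and I need to check it on my species.

I'll split a single hatch three ways, between plain Parafilm, punctured Parafilm and immersion. To keep things fair, all get the same overnight hours at 35°C and the same heparinized bovine blood, no older than a week and PCR-negative for Borrelia.

The immersed larvae go five to a conical tube with 100 µL. In the morning I'll take off the blood, wash them three times with phosphate-buffered saline, dry them on tissue and separate the engorged ones into vented tubes.

I'll note engorgement and deaths, but live larvae aren't yet nymphs. The remaining batches will get whichever treatment produces the most moults per larva exposed, or the simplest if they match.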